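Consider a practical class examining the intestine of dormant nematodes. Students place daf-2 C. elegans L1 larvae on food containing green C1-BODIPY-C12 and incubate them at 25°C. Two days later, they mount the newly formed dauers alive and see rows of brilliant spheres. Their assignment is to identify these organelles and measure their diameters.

The identity of the spheres depends on stage. Gut granules take up this label most brightly in late non-dauer larvae, but in new daf-2 dauers the bright structures are predominantly lipid droplets. Brightness alone therefore misleads. Because the supporting evidence is limited, test the assignment with daf-2; glo-4 dauers, which lack gut granules, matching age, dye and microscope settings. If the pattern persists, measure the spheres as droplets, including the brightest. If it disappears, they were probably granules, and droplets should be measured after fixed staining.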